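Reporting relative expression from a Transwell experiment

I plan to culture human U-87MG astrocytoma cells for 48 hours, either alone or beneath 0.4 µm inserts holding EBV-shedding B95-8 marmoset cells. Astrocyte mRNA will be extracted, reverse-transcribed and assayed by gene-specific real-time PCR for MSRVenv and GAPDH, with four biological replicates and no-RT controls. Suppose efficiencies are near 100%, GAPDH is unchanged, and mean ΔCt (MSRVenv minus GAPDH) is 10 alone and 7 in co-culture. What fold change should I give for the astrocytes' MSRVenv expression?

I start from what the comparative Ct method was built for: a defined transcript in one cell population, measured against a stable reference with similar amplification efficiency. The efficiencies and GAPDH stability are given. What remains is whether the template is really RNA, and whether it really comes from the astrocytoma cells.

The first question matters because MSRVenv belongs to a multicopy endogenous retroviral family, and I cannot rely on intron-spanning primers to exclude genomic DNA as I would for an ordinary gene. However, the no-RT controls test exactly this. If they are negative, or at least five cycles later than the samples, DNA contributes no more than about 3% of the signal, which is trivial beside a three-cycle shift.

Next I consider the second primate cell line in the well. The 0.4 µm membrane keeps B95-8 cells in the insert, although virions and small vesicles can cross. To explain this result, their cargo would have to survive the harvest, be recognised by the human MSRVenv assay and supply seven times as much template as the astrocytoma cells themselves. That is implausible for trace marmoset RNA set against the mRNA of a whole monolayer, and EBV itself has no MSRVenv gene. The material therefore meets the method's assumptions.

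That leaves the arithmetic. ΔΔCt is 7 minus 10, or −3, and 2 raised to the power of 3 is 8. I would report an approximately eightfold increase in GAPDH-normalised MSRVenv mRNA in U-87MG cells after 48 hours of co-culture, relative to cells cultured alone, with the confidence interval calculated on the ΔΔCt scale and then converted. I would describe it as an effect of co-culture with B95-8 cells, since both virus and other secreted factors cross the insert.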